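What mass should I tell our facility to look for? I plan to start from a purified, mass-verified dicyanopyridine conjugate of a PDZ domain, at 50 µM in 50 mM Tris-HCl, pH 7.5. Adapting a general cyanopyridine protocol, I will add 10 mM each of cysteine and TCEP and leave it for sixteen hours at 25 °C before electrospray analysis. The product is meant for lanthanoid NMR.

Failed attachment needn't concern us, since your starting conjugate will be verified. My hesitation is over using a general protocol to predict completion for a particular pair of charged molecules. Shared chemistry tells you which product can form, but charge and medium can greatly alter how long it takes.

With dilute cysteine and no NaCl, your main peak will probably be the unchanged conjugate, 127 Da above the bare protein. That could easily be mistaken for a bad cysteine stock.

This condensation is unusually slow for its family, and needs salt, perhaps to screen repulsion. The salt evidence rests on one small protein, so yours may differ in degree. Even with 300 mM NaCl, though, expect your overnight reaction to reach only +231 Da, which is one addition.

To convert both nitriles, raise cysteine to 0.5 M and include 300 mM NaCl. Keep the other components, readjust to pH 7.5, and incubate for 30 minutes. Then ask the facility to look for +335 Da.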